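# Test a single-gene survival result with two expression pipelines

In TCGA bulk RNA-sequencing data, two standard quantifications of a weakly expressed gene can rank the same patients very differently. About a third of patients can switch sides of the median, and the same survival model can be null with one source and narrowly significant with the other. Reporting one hazard ratio from one download hides this dependence.

The following comparison is workable, though not shown to be better than alternatives.

1. Obtain two separately processed quantifications, and name the primary one before examining outcomes. UCSC Xena provides GDC STAR values as log2(TPM + 1) and legacy RSEM values as log2(normalized count + 1). Do not log them again.
2. Match primary tumors by patient, keeping those with both values and complete clinical data.
3. Calculate the Spearman correlation and the fraction of patients who switch sides of the median.
4. Standardize each source within those patients to a mean of 0 and a standard deviation of 1.
5. Fit the same Cox model to each source, with identical patients, covariates and stratification.
6. Report both hazard ratios per standard deviation, their 95% confidence intervals and the agreement statistics, naming each pipeline.

One possible, untested explanation is that, with few reads, differences in annotation and read assignment rival biological variation. Alternatively, one pipeline may count unspliced or neighboring-gene reads at this particular locus. Legacy identifiers also cannot rule out different specimens from one patient.

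To see whether poor agreement is typical, repeat the correlation for about 100 equally weak genes, chosen separately in each source because apparent abundance can differ. Include 100 well-expressed, variable genes, and recheck sample matching if they disagree. Otherwise, if both weak sets agree as poorly as your gene, that favors low abundance, so compare sources for other weak genes. If yours is worse than nearly all of either set, inspect its annotation and read coverage. Neither result identifies the more accurate source.

The problem is known for one gene, LHFPL5, in lung adenocarcinoma and clear cell kidney cancer with these pipelines. Neither wider reach nor a safe TPM threshold is established. In kidney cancer, the adverse survival association holds with both sources, although the association with stage does not.

One hazard ratio with a sensitivity statement is enough when separately processed sources give nearly identical standardized values. Otherwise, report both. If conclusions match, call the result robust to the processing tested; replication requires another cohort. Significance in only one source does not show that the estimates differ statistically. In that case, keep your primary estimate and call the finding sensitive to the expression source.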